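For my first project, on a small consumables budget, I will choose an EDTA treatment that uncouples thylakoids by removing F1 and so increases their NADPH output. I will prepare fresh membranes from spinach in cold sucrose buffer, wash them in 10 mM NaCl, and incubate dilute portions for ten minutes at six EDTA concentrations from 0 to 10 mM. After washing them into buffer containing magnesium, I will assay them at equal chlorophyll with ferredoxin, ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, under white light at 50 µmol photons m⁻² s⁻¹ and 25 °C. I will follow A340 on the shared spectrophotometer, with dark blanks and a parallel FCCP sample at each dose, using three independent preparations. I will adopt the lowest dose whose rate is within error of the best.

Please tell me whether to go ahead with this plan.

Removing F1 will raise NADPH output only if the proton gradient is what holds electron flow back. Your zero-EDTA sample and its FCCP partner measure that directly, under the light you intend to use. The next thing to consider is whether equal chlorophyll still means a fair comparison after treatment. It would not if EDTA carried away light-harvesting proteins while leaving the chlorophyll behind. In spinach, the antennae are themselves chlorophyll proteins that span the membrane, so they remain with the pellet and are counted in your normalization.

The other likely side effects are already handled. Magnesium is restored after the unstacking that EDTA causes, and you add back ferredoxin and its reductase. If a high dose harms electron transport, its FCCP rate should fall below that of untreated membranes. If it simply uncouples, its own rate should rise towards an unchanged FCCP rate.

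You can go ahead with the plan as it stands. Compare initial, dark-corrected slopes across your three preparations and take the lowest dose whose rate is within error of the best.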